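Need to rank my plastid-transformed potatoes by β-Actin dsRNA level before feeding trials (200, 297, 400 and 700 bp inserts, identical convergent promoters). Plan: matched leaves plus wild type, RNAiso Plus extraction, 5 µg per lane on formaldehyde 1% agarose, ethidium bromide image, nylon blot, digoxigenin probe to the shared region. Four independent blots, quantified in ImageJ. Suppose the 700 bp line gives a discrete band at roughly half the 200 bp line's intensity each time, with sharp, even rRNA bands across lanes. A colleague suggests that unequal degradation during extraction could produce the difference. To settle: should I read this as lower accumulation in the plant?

Yes, read it as lower steady-state accumulation in the 700 bp line, at roughly half as many copies per µg of total RNA, since the probe detects the shared region.

Degradation severe enough to remove half the signal should also blur the rRNA bands and leave a smear beneath the dsRNA band. Here the rRNA is sharp and even, and the target band is discrete. RNAiso Plus rapidly inactivates RNases, and duplex RNA resists common RNases better than rRNA does. Handling losses would also vary, rather than give the same ratio on four independent blots. Rank the 700 bp line below the 200 bp line and proceed with the feeding trials.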